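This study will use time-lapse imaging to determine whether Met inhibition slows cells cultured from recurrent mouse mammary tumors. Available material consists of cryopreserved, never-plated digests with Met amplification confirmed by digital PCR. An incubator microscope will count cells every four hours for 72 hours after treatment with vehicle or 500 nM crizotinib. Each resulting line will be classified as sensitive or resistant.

Cultures will receive 250 ng/mL hepatocyte growth factor (HGF) from initial seeding, because amplified cells may remain ligand-dependent despite serum, EGF and insulin. Omitting it could flatten both treated and control curves, concealing sensitivity. Both treatments will therefore be imaged with and without HGF. The endpoint is the difference in doublings, log2(final count/starting count), between vehicle and drug within each medium. Comparisons with nongrowing controls will be reported as uninterpretable. Because supporting data are few and reports conflict, the HGF requirement will be verified for each line from its two vehicle curves.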